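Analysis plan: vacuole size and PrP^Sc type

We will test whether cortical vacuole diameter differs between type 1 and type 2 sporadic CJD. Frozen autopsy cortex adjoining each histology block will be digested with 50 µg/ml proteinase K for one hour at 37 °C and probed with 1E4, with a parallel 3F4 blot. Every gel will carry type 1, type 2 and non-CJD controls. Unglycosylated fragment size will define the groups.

Types will be assigned by the standard size convention. The circumstance in which 1E4 misleads is a mild digest of 5–10 µg/ml proteinase K, when type 1 and protease-sensitive PrP^Sc can each yield a band around 19 kDa and no type can be given. Our dose of 50 µg/ml is above the 25 µg/ml level beyond which type 1 runs predominantly at 21 kDa. A strong 19 kDa band with 1E4 therefore supports type 2 here, and no dose series is needed.

A gel will be accepted when equally loaded and exposed controls show type 1 at 21 kDa, type 2 at 19 kDa and a clear non-CJD lane. Specimens without a surviving band will be listed as unclassified, since absence of signal does not rule out prion disease.

Vacuoles will be measured by an observer unaware of the blot results, and each patient will contribute one median diameter. We will keep the digestion as written, group patients by the dominant unglycosylated band, and compare diameters with adjustment for codon 129 genotype.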